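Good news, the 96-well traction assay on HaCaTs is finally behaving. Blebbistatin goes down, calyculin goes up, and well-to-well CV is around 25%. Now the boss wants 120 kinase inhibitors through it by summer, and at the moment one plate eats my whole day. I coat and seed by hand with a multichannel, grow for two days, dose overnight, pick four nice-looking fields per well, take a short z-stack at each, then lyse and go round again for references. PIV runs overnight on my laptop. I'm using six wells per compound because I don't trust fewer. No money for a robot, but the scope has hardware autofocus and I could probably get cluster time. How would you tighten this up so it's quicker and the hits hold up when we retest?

I'd drop to one well per compound and run the library twice on separate days, since six wells on one plate share that plate's errors. Fill the outer wells with buffer and use the inner 60 for 40 compounds, 12 DMSO, four blebbistatin and four calyculin. That's six plates in total. Seed so that sheets are closed before dosing. Dose from master plates at about 1 µM, changing positions for the second run.

Stop choosing fields, which costs time and adds bias. Save four fixed positions per well and take single planes with autofocus, checking first against your existing stacks that one plane suffices. Lyse on the stage, and run PIV on the cluster, one job per well.

At 25% CV, duplicates will only catch large effects, so pilot a pre-dose image of the same fields. Keep it if the after/before ratio tightens your controls, and otherwise add a third run. Include Hoechst and a dead-cell stain before lysis, because overnight toxicity and altered density will be your main false hits.

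Normalise to each plate's DMSO median and take the best 15 or so that agree between runs. Retest those from fresh stock as a dose response on three days, adding a one-hour reading to identify direct effects. Control traction can drop as a sheet closes, which can reverse a hit's direction, so check whether that applies to your HaCaTs by also retesting one dose and DMSO at about 80% coverage. Trust a target once a chemically unrelated inhibitor gives the same result.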